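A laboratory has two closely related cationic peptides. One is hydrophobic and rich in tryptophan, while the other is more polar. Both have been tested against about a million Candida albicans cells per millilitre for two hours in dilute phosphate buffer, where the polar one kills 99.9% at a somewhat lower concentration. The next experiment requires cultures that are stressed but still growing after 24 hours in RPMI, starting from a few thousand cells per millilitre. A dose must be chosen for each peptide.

**1. Only one analogue is hydrophobic and rich in tryptophan. Why does that matter?**

It may tolerate the salt in RPMI. Fewer cells, longer exposure and an endpoint of inhibition can then cancel its modest salt penalty, so its buffer killing concentration may already stop growth. The polar analogue may need around thirty times its own. A shared tenfold increase could therefore leave one culture with nothing to harvest.

**2. How should the doses be chosen?**

For each peptide, measure the concentration reducing XTT signal by 90% (IC90), using twofold dilutions from 0.4 to 100 μM at the final medium, density and duration. Start at one quarter to one half of it. Without a pilot, try one quarter to one half of the buffer killing concentration for the tolerant candidate, and 8 to 15 times for the sensitive one.

**3. How can those guesses be checked?**

They rest on thin evidence, so test whether killing survives in phosphate-buffered saline. Also run a parallel dilution plate, confirming substantial but reduced growth and mostly intact membranes.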